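Can preparing a tissue switch off the activity we want to measure? In chick retina trimmed for electrical recording, sharp corners tend to launch a wave of depolarisation that can silence light responses throughout the piece. Slight mechanical injury is probably the trigger.

Primary blood vessel cells, similarly, often make little protein from an introduced plasmid. They probably recognise the DNA as foreign and mount a defence that suppresses its expression. In both cases, cells seem to react to a preparatory step by doing less.

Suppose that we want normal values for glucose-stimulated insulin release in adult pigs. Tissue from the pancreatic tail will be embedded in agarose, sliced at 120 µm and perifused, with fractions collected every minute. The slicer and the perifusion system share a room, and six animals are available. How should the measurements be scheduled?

Here too, living cells are disturbed before being asked to perform, and their reaction could pass for their nature. Slicing corresponds to the trimming or DNA delivery, and insulin release to the suppressed output. Our normal values could come out too low.

In human pancreas, cutting temporarily blunts the glucose response, probably through stress, and hours of washing do not appear to restore it. For pigs this is only a suspicion, so divide consecutive slices from the first animals. Run half immediately, and culture half for about 24 hours on gas-permeable dishes at 30 °C. Compare stimulated-to-basal ratios within each animal. If rested slices respond better, take the normal values after recovery.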